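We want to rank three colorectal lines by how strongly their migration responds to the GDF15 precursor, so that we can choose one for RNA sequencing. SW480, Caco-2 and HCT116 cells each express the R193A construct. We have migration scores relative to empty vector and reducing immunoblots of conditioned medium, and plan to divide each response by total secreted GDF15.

Total signal comprises precursor P and mature protein M. With processed fraction f = M/(M + P), precursor equals total × (1 − f). The proposed ranking thus requires f near zero everywhere. But f depends on host proteases: R193A still yields mature-sized protein in Caco-2, possibly through residues 209–212. Correcting the denominator is insufficient, because M may also affect migration. Therefore, scan the full precursor for arginines separated by two residues, measure f in each line's medium beside wild-type and vector controls, and rank only lines where M is negligible.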